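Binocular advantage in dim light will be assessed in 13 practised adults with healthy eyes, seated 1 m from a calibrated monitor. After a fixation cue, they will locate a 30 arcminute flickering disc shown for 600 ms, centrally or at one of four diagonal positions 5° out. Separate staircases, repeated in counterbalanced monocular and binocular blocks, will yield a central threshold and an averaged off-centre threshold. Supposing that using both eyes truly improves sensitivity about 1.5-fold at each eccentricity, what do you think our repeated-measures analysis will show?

Let's start with the size of the signal. A 1.5-fold gain in sensitivity puts binocular thresholds at two thirds of monocular ones, a drop of 0.18 log units. If we take a rough standard deviation of 0.10 to 0.15 log units for each person's difference, 13 observers give us a standard error of 0.03 to 0.04. Our effect is then about four to six standard errors.

Now we ask what else changes when we cover an eye. The open eye's pupil widens, and in dim light the extra retinal illumination can help flicker detection. Counterbalancing won't cancel that, because it always favours the monocular blocks. But if sensitivity goes roughly as the square root of illumination, we would need more than double the pupil area to erase the advantage. Pupils are already large in dim light, so a rough increase of 10 to 20% is more plausible, trimming the ratio to around 1.4.

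We should also ask whether the centre and the diagonals are comparable. They differ in rod input and attention, and an unsure observer may favour the central response. That can shift the central threshold relative to the others, but we are comparing one eye with two at the same locations, using the same task. The bias would have to change substantially with viewing condition to upset that ratio, and we have little reason to expect this in practised observers. Averaging four locations mainly makes the off-centre estimate more precise.

So we should expect a significant main effect of viewing condition, with binocular thresholds roughly 30 to 35% lower both centrally and at 5°. There may also be a main effect of eccentricity, but on log thresholds we expect no appreciable interaction. We should use that scale because the same proportional gain gives a larger raw difference wherever thresholds are higher.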